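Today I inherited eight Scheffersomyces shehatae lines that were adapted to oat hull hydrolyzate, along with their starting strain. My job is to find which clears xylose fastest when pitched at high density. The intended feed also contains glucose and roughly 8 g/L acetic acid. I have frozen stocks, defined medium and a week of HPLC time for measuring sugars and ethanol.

The usual approach is to grow the inocula on xylose to get rid of lag, but that hides any improvement in changing sugars. In our feed, glucose goes first and the xylose enzymes must then be made in the presence of acid. A line that does this well might look ordinary when already induced.

I will therefore give each strain, including the starting one, two precultures, with 50 g/L of either glucose or xylose. I must collect them at the same stage with sugar left, since running out of glucose can lift repression. After a sugar-free wash, they go into 60 g/L xylose at an optical density of 40, with and without acid, at equal pH and aeration.

For one shared window from pitching, ending before xylose is gone, I will divide the concentration drop by time and mean biomass concentration. That gives me two rankings. If they conflict, the glucose-grown one fits our feed.

The idea comes from sparse evidence in S. stipitis, so my paired flasks must show whether it applies here.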